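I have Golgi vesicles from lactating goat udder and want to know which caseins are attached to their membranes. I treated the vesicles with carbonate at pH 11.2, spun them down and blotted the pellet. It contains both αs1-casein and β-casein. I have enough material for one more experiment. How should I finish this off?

Re-extract fresh vesicles in a buffer that dissociates casein micelles: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. After 30 minutes at 4°C, spin at 110,000 g for one hour and blot both fractions. Carbonate can leave luminal casein behind, even on floated membranes, so your bands do not establish attachment. This buffer should release β-casein while sparing bound αs1-casein. The evidence is qualitative and from rat, so confirm in goat that a soluble luminal marker leaves while an integral membrane marker stays.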